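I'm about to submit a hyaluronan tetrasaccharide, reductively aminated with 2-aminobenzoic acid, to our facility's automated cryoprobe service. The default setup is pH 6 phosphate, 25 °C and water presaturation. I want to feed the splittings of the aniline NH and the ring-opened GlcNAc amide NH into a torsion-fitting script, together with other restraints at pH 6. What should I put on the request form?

A default run could hand your script exchange-blurred peaks that it mistakes for small couplings, producing wrong torsions. Request pH 9.4 and 5 °C instead. Although that sounds too alkaline for an amide, it is where this molecule best supplies restraints from both NH protons.

Specify 1 mM in unbuffered 95% H2O/5% D2O, with a 1D proton spectrum and no presaturation. Insist on the cooling, as the optimum isn't established at 25 °C. Once you have seen that the nonexchangeable peaks line up with their pH 6 positions, give the script both sets of restraints.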